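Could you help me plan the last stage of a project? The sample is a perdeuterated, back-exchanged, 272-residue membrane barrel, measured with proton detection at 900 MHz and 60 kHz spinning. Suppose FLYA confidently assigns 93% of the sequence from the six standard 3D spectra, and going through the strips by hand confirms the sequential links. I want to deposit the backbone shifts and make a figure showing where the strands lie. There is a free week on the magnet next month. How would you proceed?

I would go straight to the analysis and deposition. With deuterated barrels of about this size, FLYA can assign as little as a quarter of the sequence from those six spectra, and that is when an additional 4D or nitrogen-linking pair earns its time. You would have 93%, with the links already confirmed by hand, so your spectra have done the job.

1. Export the confirmed assignments as one table of amide H, N, CA, CB and CO shifts. Number the residues according to the native sequence, and note how any tag in the construct relates to that numbering.

2. Make a working copy for secondary structure analysis. Correct it for deuterium isotope effects, since the usual reference values describe protonated proteins. If your software applies the correction, let it do so only once. Keep the measured values for deposition.

3. Subtract the random-coil value from each CA and CB shift. Then calculate the CA secondary shift minus the CB secondary shift for each residue, using CA alone for glycine. Runs of negative values indicate beta-strands.

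4. Run TALOS-N to obtain predicted backbone torsion angles and secondary structure. Use these with the secondary shifts to place the strand boundaries.

5. Plot the secondary shift differences against residue number, with arrows above the strands. Mark unassigned positions so that readers do not mistake them for values of zero.

6. Write up the sample composition, labeling, temperature, field, spinning rate and shift referencing. Include the six experiments, the FLYA settings and the manual confirmation of the links.

7. Convert the measured shifts to NMR-STAR format and submit them to the BMRB with those details.

Let someone else have the free week, and start on the shift table.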